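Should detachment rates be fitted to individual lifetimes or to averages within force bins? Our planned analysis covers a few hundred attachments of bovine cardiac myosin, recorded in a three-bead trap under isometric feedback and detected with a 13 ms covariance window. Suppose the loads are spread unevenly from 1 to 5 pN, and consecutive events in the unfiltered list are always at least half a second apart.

Either fit could be biased if brief covariance rises were scored as detachments, as can happen with human β-cardiac heavy meromyosin under feedback. That would leave gaps shorter than about two windows, or 26 ms, to check against force. Our unfiltered events are at least 500 ms apart, so no such splitting is present and single-pass detection stands. Binning would lose information and leave some force ranges thinly populated. We will discard events under 26 ms and fit individual lifetimes against load by maximum likelihood, accounting for that cutoff.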